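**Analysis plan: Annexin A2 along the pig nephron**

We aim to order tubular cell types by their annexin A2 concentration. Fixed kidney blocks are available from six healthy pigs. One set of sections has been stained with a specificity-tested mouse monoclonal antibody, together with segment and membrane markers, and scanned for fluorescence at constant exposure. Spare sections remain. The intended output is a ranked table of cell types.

**Rationale.** Specificity does not guarantee equal detection across segments. An epitope masked in one cell type could lower its rank in every pig, regardless of normalization. The frequency of such bias is unknown, so we will check for it directly.

**Measurements.** Spare sections will be co-stained with the monoclonal and a rabbit antibody against another epitope. Controls will include titrations, single-antibody stains and exchanged fluorophores. Membrane outlines will define each cell's background-subtracted means, A and B.

**Comparison.** For clearly positive cells, we will calculate d = log2(A/median A) − log2(B/median B) using within-field medians. We will plot d by cell type and size, treating pigs as replicates for confidence intervals. Types separated by one unit have relative levels on which the antibodies differ twofold.

**Decision rule.** Each antibody will yield its own ranking. We will interpret a difference as abundance only if both give the same direction and their discrepancy is small beside it. Conflicting ranks will not be averaged. They will remain unresolved pending mass spectrometry of sorted cells.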